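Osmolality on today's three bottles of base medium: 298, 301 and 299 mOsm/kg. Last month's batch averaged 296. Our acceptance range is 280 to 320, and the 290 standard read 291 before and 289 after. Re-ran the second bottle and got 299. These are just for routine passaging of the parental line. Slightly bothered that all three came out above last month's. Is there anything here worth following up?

No, there's nothing here to follow up, and all three bottles are fine for passaging.

- Today's average is about 299 mOsm/kg, almost exactly the middle of your range. It's only about 1% above last month's, which is ordinary batch variation and too small to matter to the cells.
- Your standard read within 1 mOsm/kg of its nominal value before and after, so the osmometer shows no meaningful bias or drift.
- The second bottle read 301 and then 299, which is normal repeatability and nearly as large as the difference between batches.

It's also expected that all three landed on the same side of last month's average. Bottles from one batch share the same weighing and final volume, and these were read on the same calibration, so they tend to sit slightly high or low together.

Log the readings, including the repeat, mark the batch as passed and use it as usual.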